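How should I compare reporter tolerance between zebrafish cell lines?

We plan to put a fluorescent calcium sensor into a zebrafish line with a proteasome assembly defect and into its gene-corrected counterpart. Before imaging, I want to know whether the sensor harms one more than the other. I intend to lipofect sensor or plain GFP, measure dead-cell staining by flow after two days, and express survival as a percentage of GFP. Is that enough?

Add wells with lipid but no DNA for both lines. Proteasome-impaired cells might die from plain GFP too, and dividing by that lowered survival would make the sensor look safe and the correction useless. Within each line, divide the viable fractions for both sensor and GFP by the lipid-only fraction. If GFP comes out near one in both, use your planned percentage. Otherwise, report both lipid-normalised values side by side. Evidence for this problem is limited to mammalian cells as far as I know, so let that check decide.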